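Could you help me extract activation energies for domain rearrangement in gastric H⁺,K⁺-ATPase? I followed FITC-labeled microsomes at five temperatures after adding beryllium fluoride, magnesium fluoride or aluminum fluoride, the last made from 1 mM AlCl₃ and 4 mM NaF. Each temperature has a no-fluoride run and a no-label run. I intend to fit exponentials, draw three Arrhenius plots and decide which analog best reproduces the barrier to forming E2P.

Your third plot should come from phosphate instead of aluminum. Aluminum fluoride at that dose can dim FITC substantially without reporting protein motion. An exponential might fit beautifully, yet the resulting energy could describe quenching. Your control runs each lack one of the two ingredients needed to expose this.

1. At each temperature, generate genuine E2P with 5 mM MgCl₂ and 5 mM phosphate, keeping the buffer potassium-free and at pH 7.0.
2. Correct the phosphate, beryllium and magnesium traces for dilution and drift. Compare 100 × (plateau − baseline)/baseline. At 37 °C, expect changes around 7–8%, upward for the first two and downward for magnesium.
3. Fit recordings spanning at least seven half-times. Look for agreement within about twofold with phosphorylation or inhibition half-times, assaying activity with p-nitrophenyl phosphate because FITC blocks ATP binding.
4. Plot ln k against 1/T, using kelvin, and multiply the slope by −R. These are apparent energies, since binding also contributes.

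Pursue the aluminum state through radiolabeled antagonist binding. Its quenching chemistry remains unsettled, but free dye and denatured labeled microsomes let you test for interference.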